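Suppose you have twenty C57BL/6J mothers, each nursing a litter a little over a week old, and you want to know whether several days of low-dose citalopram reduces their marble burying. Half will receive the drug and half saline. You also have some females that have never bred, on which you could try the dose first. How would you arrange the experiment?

Most people would leave the family together to avoid stress, but then even controls bury only about one marble in 20, and you have almost no decrease to measure. A different cage won't fix it. Take the pups away, keep them warm, and separate saline and drug mothers for equally long. Repeated low-dose citalopram then brings burying down to about the level seen with pups present. In females that have never bred, the same treatment has no detectable effect. So give those females no veto, and test the dose in your separated mothers.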